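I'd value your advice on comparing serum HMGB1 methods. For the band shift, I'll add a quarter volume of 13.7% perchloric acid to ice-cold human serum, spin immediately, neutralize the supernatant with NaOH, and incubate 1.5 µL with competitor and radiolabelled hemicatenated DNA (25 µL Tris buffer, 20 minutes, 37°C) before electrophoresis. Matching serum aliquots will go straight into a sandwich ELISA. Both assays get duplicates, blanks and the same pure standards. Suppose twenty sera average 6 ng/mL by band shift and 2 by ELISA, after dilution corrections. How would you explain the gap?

Let's follow the protein through each step. A quarter volume of 13.7% perchloric acid gives about 2.7% final, which precipitates most serum protein. Could we lose or ruin HMGB1 too? It is unusually soluble in this acid, being classically extracted at 5%, and its DNA-binding boxes refold on neutralization. Cold, brief exposure limits damage. Any loss in the pellet would also lower the band shift value, so it cannot explain a higher one.

Next we add NaOH, leaving roughly 0.25 M sodium perchlorate. That could disturb binding, but 1.5 µL in 25 µL brings it to roughly 15 mM, and Tris buffers a small neutralization error. Neither that nor 20 minutes at 37°C should triple the signal.

Could another acid-soluble protein, such as histone H1, shift the labelled probe? It would have to supply two thirds of our signal. The competitor absorbs general DNA binders, HMGB1 binds hemicatenanes exceptionally tightly, and the gel lets us match the complex's mobility to the standard, so this is unlikely.

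Now we ask what else the acid does. It separates HMGB1 from serum partners, including antibodies and other binding proteins, and removes them. The ELISA receives serum with those partners still present, where they can cover either epitope needed for the sandwich. Pure standards have no such partners, so sharing standards does not correct for masking.

Our likeliest explanation is that the ELISA under-reads untreated serum, detecting about a third of the HMGB1 recovered by the band shift, and that 6 ng/mL is nearer the total. We can confirm this by running neutralized acid extracts in the ELISA against identically treated standards, expecting values to rise towards 6. Spiking serum with HMGB1 before both procedures would check recovery.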